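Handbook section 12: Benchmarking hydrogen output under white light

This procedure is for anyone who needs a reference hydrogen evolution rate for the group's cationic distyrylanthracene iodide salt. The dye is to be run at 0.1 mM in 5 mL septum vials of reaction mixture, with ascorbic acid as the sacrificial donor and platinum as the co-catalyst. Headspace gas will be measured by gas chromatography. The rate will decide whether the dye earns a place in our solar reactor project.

The essential ingredient is sodium iodide. Only the aggregated dye is an active catalyst, and 1 M ascorbic acid, concentrated as it is, leaves 0.1 mM dye in solution. Simply combining dye, donor and platinum gives no detectable hydrogen.

1. Prepare two mixtures that will each contain 0.1 mM dye, 1 M ascorbic acid at pH 4 and about 8 µM platinum as 3 nm particles in a final 5 mL. Leave room for the next addition so that the concentrations match.

2. Add 125 µL of 1 M NaI to one and mix promptly. This gives 25 mM iodide, which assembles the dye and also slows its bleaching. Add 125 µL of water to the other as the dissolved control.

3. Use the aggregates as they form. Do not anneal them, because heating to 95 °C followed by overnight cooling leaves only about a tenth of the hydrogen output.

4. Compare the vials under an ultraviolet lamp and check their scattering. The salted one should glow far more brightly and scatter more. Do this in the complete mixture, since the appearance of a stock solution does not tell you the dye's state in the reaction.

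5. Seal and purge with nitrogen to remove oxygen, which competes for electrons.

6. Stir under white light at 100 mW/cm². Sample the headspace at regular intervals, convert peak areas with a hydrogen calibration, and take the slope of hydrogen against time. Expect an apparent quantum yield well under 1%, even from a good preparation.

7. Record the iodide concentration beside the rate. This dose works but may not be the optimum, and iodide might partly inhibit platinum. A short series of doses will show whether you can do better.

Enter the rate from the salted, unheated vial as the benchmark, and base the reactor decision on that value.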